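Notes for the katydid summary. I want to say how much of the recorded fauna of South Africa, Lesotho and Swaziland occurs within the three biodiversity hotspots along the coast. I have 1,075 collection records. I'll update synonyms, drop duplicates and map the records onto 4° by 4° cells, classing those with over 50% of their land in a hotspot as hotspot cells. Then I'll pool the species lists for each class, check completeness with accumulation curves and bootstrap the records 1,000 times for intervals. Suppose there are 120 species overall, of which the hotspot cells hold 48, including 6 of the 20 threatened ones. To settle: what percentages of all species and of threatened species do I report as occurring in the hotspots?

The obvious figures are 40% of all species (48/120) and 30% of threatened species (6/20). However, a 4° cell is roughly 400 km across, while these hotspots are mostly strips roughly 100–200 km wide. A cell can contain a long stretch of hotspot yet fail the 50% cutoff, losing its coastal endemics from my count. Cells that pass can add species found only outside hotspots. These errors needn't cancel, and neither bootstrapping nor accumulation curves will reveal them.

So 40% and 30% describe only the selected cells. I'll overlay each record's coordinates on the actual hotspot boundaries, flag vague localities, and report species with at least one record inside as percentages of 120 and 20.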